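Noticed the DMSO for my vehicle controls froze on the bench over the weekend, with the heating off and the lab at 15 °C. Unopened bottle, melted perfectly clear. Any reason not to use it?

No, go ahead and use it. Pure DMSO freezes at about 18.5 °C, so it is expected to solidify in a 15 °C lab, and freezing and thawing do it no harm. It is even a reassuring sign that the bottle is dry, because just a few percent of water would lower the freezing point enough to keep it liquid at that temperature.

Make sure the last crystals have melted, swirl the bottle and let it reach room temperature before opening, since DMSO readily takes up moisture. Once it is open, keep it tightly capped and out of the light. A few small aliquots in sterile polypropylene tubes will save you waiting for the whole bottle after the next cold weekend.

If any compound stocks in DMSO were on the same bench, give those a look, because compounds can come out of solution as the solvent freezes. A few minutes at 37 °C and a vortex usually bring them back.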